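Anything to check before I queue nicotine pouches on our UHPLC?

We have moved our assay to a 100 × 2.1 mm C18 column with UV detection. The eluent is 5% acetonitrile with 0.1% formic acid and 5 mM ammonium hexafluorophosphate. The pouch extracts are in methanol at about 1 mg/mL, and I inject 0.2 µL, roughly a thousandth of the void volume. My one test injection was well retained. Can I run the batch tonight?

Best answer: Raise the hexafluorophosphate to about 20 mM first. This chaotropic anion is what retains protonated nicotine, and when it is dilute, even a methanol plug below 0.1% of the void volume can distort the peak differently on each run. One good injection cannot exclude that.

Prepare the samples in mobile phase too, if possible. If salt and solvent must stay, try 0.1 µL, equivalent to 0.5 µL on a 4.6 mm bore. The safe limits are poorly mapped, so overlay about six injections of your strongest extract and compare shapes before queuing.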